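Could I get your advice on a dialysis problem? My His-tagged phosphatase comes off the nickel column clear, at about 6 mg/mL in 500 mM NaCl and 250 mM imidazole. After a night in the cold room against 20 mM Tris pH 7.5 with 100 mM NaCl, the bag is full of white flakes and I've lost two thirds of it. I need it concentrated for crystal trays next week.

The drop in salt is the likeliest cause, especially at 6 mg/mL and if the pI is near your buffer pH. Leached nickel can also bridge His tags as the imidazole leaves, and exposed cysteines may oxidise overnight.

For the next prep, I'd skip dialysis and run gel filtration or a desalting column straight after elution, into 20 mM HEPES pH 7.5, 500 mM NaCl, 5% glycerol and 0.5 mM TCEP. Shift the pH if it is within a unit of the pI. That much salt is fine for setting trays. Adding 1 mM EDTA to the eluate deals with nickel, but if yours is a metal-dependent phosphatase, skip it or restore the metal afterwards.

First, spin down what you have and use the supernatant for a small overnight screen. Try 150, 300 and 500 mM NaCl at two or three pH values, with extra samples for EDTA and TCEP, concentrating each to around 6 mg/mL. Spin and measure what stays soluble. Flakes that redissolve in high salt point to ionic strength, and in EDTA to nickel, though I'd use fresh protein for crystals.

Concentrate in short spins, mixing between them, towards 10 mg/mL, and stop at any haze. If it won't get there, try 50 mM each of arginine and glutamate, or set trays at 3 to 5 mg/mL, which is often enough for a poorly soluble protein.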